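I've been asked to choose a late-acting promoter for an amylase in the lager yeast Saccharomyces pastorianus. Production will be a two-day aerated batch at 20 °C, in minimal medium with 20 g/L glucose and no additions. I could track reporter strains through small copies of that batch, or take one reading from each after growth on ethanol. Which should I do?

The single reading is attractive, because production ends on ethanol too. But it reproduces the destination and leaves out the journey, and what an organism has just been through can set what it does next. I remember that yeast held longer in slow continuous culture can fare worse afterwards at near-zero growth, despite looking equally steady. That has never been explained.

My equivalent of the hold is growing on glucose and then losing it. An ethanol screen could therefore overrate a promoter, and I would discover the shortfall only after building the production strain.

That happens in S. cerevisiae, where ADH2 is strong on ethanol alone but around thirtyfold weaker after glucose runs out in minimal medium. SSA1 and HXT7 rise through the shift, peaking at about 48 and 24 hours. I can only suspect the same of lager yeast, and cooler growth may move the peaks. So I'll run the small batches, with SSA1 as first candidate alongside HXT7 and ADH2. I'll locate the shift by measuring glucose and ethanol, read GFP through to harvest, and test amylase behind the best two.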